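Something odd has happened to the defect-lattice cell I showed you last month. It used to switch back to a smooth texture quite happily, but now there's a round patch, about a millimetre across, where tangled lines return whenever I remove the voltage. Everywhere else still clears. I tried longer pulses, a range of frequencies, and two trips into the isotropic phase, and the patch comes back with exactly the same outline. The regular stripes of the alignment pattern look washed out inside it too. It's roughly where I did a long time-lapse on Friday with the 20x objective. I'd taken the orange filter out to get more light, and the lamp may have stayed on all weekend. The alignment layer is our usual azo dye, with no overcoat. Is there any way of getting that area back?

Possibly, but it needs repatterning. Almost certainly, unfiltered blue light reoriented the azo dye, so the altered anchoring now forces those lines. Neither voltage nor melting will restore it.

1. Confirm by checking that the patch matches the 20x illuminated field, with the orange filter back in.
2. Repeat the original exposure with the cell isotropic, so birefringence doesn't distort the polarization. Start at the usual dose and increase to several times that. Rewriting the whole area avoids a seam.
3. Cool slowly and test switching. If the stripes stay washed out, the dye has probably bleached.

The catch is that light reaches both plates, so this only works if they share one pattern. If they were patterned differently, use the undamaged area or build a new cell.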